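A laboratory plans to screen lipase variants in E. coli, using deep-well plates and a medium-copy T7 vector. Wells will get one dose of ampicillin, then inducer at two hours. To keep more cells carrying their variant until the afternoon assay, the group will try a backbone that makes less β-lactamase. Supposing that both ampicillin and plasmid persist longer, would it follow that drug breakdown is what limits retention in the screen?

This argument works backwards from a successful fix to a diagnosis. That is safe only when the fix does one thing. If it relieves two problems at once, its success cannot reveal which was limiting.

The new backbone relieves both the rapid loss of ampicillin and the cost of producing a plentiful resistance enzyme. By seeing only the first, the group would overrate drug breakdown, and might devote its next round of development to dosing while overlooking the vector's own demands on the cell.

For induced T7 batch cultures, the diagnosis is doubtful on specific grounds: lowering β-lactamase improves retention to a similar degree even when there is no ampicillin to break down. A lighter burden probably accounts for this, although it need not show up as measurably faster growth.

The conclusion must therefore wait for antibiotic-free wells. Choose a soluble variant, and lay out both backbones with and without ampicillin, half of each set induced. At induction and every few hours afterwards, spread samples on plain agar and on selective agar mild enough for the weaker marker, which may mean 20 µg/mL. Find the difference in carrier fraction between backbones in each medium. If that difference contracts in the drug-free wells, longer selection contributes. If it does not, record improved retention and improved drug stability as two separate properties of the backbone.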